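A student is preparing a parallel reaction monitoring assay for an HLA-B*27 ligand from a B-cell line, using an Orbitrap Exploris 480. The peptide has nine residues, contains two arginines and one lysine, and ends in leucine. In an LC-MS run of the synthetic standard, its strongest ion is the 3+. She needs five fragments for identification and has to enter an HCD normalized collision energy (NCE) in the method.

**1. Most people would start with the default NCE of 30. When is that a poor choice?**

It is often poor when the precursor's charge exceeds its count of Arg, Lys and His, leaving out the N-terminal amine. A proton with no basic side chain to hold it probably helps the backbone break at little energy. A short 3+ ion of that kind can peak in the mid-teens, about ten units below its 2+ form. This holds even when the fifth strongest fragment is scored, because several fragments are already abundant there.

**2. Does that apply to her peptide?**

It does not. Two arginines and one lysine make three basic residues for three charges, so no proton is left over. The terminal leucine does not change this, since basic residues count wherever they sit.

**3. What should she enter?**

She should enter 30, within the usual starting range of 26 to 30, and record her reference spectrum there. An energy sweep might still add sensitivity, but she has no reason to start in the teens.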